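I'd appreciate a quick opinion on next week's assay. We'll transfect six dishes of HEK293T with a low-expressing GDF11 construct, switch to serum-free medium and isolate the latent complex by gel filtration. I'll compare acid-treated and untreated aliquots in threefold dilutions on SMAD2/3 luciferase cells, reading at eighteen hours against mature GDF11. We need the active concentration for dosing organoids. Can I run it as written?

You're sizing up something scarce with a tool that also senses what lies around it. Such measurements come out high, and proportionally highest when the target is smallest. Think of calipers on a tiny tumor in a mouse's cheek: they pinch muscle as well, and report a substantial volume when almost no tumor is there.

Your muscle is the host material left after gel filtration. After acid, it can drive this reporter without any expressed GDF11. Latent TGFβ may be responsible, although a pH artifact is possible. With your weak construct, you could seriously underdose the organoids. A latent contaminant would pass your untreated control and your dilution series, and the standard curve would simply label it GDF11.

Revise the plate to include each dilution with and without 100 nM GASP1, which blocks GDF11 and GDF8 selectively, and check that it silences your standard. Convert to concentrations first, then subtract and multiply by the dilution factor. Dose from that number. Alongside, take a matched empty-vector purification and buffer through the same hour at pH 2.5 and neutralization. The mock should account for the GASP1-resistant signal. For confirmation without acid, use reporter cells transfected a day ahead with the activating protease TLL2, allowing that its efficiency may differ.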